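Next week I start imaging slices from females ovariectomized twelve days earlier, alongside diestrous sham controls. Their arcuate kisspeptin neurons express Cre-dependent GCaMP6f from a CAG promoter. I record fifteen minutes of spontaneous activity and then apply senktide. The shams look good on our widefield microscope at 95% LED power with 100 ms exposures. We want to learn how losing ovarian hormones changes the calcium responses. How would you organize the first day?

Spend it testing illumination with senktide in both groups. Ovariectomy can raise resting fluorescence severalfold despite the constitutive promoter, without more frequent events or evidently more GCaMP6f. At 95% power, stimulated cells could exceed the camera's range.

Start the ovariectomized slices dim. If one power cannot serve both groups, retain your exposure and gain and match baseline histograms using the LED, initially keeping the 90th percentile pixel below about 30% of full scale. Confirm that peaks stay unsaturated, and measure each power used. The size of the brightening is poorly established, so determine it on your rig.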